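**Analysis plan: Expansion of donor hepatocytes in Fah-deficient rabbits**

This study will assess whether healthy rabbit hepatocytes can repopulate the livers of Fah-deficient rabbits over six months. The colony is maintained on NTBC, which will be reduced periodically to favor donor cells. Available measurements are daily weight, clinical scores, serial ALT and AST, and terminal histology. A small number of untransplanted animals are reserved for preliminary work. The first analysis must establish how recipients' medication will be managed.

The usual approach restores NTBC after a set weight loss, which assumes that weight gives timely warning of liver injury. That is workable in mice but unreliable in rats, so we will not assume it for rabbits.

Rats need scheduled rescue even at reduced doses. Their working cycle is 7 days at 0.2 mg/L and 4 days at 5 mg/L, begun a week before transplantation, and nine-day injury phases can kill about half. That evidence is sparse, does not isolate the effect of timing, and cannot supply rabbit doses.

Using the untransplanted animals, we will:

1. Identify a dose that produces substantial injury while prolonging survival.
2. Select the longest injury phase tolerated over repeated cycles, judged by survival, enzymes and fibrosis, counting humane euthanasia as death.
3. Plot each animal's weight change against ALT and AST to look for injury at stable weight.
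4. Confirm host hepatocyte proliferation by Ki67 staining.

The resulting calendar will be fixed before transplantation. Weight loss or clinical signs may shorten a phase or prompt euthanasia, but no phase will be lengthened.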